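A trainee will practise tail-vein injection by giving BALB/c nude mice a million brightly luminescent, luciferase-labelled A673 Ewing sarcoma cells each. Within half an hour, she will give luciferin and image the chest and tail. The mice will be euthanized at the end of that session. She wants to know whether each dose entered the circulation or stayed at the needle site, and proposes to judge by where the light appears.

**When does lung imaging mislead with these cells and mice?**

When A673 tumors are grown in muscle and removed, about half of untreated BALB/c nudes develop microscopic lung metastases that stained sections show and imaging misses. Experience differs among labs, so anyone scoring such metastases should compare camera and sections in their own hands.

**Does that problem touch this exercise?**

It does not, because the exercise ends on the day of injection. The trainee is locating a large dose of cells already known to be bright, most of which lodge in the lungs soon after entering the vein. No metastases have had time to form. Whatever keeps spontaneous lesions from showing weeks later has no part in where today's dose lands.

**How should she read the images?**

She should read them in the usual way. Strong light over the chest indicates delivery into the vein, while light confined to the tail indicates a missed injection. She can score each attempt directly from its image, as proposed.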